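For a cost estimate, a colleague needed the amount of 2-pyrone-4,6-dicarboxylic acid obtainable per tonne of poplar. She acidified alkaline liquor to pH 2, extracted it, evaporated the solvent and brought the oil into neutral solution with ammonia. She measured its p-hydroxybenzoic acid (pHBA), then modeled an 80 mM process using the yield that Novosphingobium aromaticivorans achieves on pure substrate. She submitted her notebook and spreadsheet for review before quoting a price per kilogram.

The price is likely to be too low, because the borrowed yield assumes a feed as clean as pure pHBA. Her oil probably contains additional acids, each bringing more ammonium into the culture when neutralized.

She should first divide the moles of ammonia recorded in her notebook by the moles of pHBA. The pure compound gives one, whereas such oils can give around four. Her modeled process would then exceed 300 mM ammonium, about triple the level where conversion begins to decline. Losing over half the expected product is plausible.

The remedy is to remake the feed using two equal-volume ethyl acetate extractions at pH 5.5, followed by repeated transfers into plain water. She should concentrate that water, neutralize it with ammonium hydroxide and confirm a ratio close to one. Total ammonium, including pH control, should stay under about 100 mM.

The spreadsheet should use measured recovery and conversion at about 45 mM pHBA, delivered in steps that keep the reactor below 20 mM. It must also cover evaporating the extra water. Success with biomass feeds beyond roughly 50 mM remains unproven.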